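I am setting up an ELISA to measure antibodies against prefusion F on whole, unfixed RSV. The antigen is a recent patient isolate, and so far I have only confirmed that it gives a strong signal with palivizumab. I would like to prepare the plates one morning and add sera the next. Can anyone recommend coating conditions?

Best answer: Most people would put the plates in the fridge, but many RSV clinical isolates are less stable at 4 °C than at 20 °C. In a sensitive isolate, a day of refrigeration can remove much of the prefusion signal. Palivizumab will not warn you, because it binds both conformations and total F stays the same. Try coating in PBS at 20 °C for one to two hours, then use the plate immediately, since prefusion F declines at that temperature too. Refrigerate only if a prefusion-specific antibody such as AM22 shows that your isolate tolerates the full wait.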